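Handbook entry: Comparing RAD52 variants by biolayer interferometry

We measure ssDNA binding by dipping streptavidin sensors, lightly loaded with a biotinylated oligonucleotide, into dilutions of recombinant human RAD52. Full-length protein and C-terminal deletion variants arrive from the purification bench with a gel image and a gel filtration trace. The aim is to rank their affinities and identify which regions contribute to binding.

1. Run every stock on Resource S in 25 mM HEPES pH 7.0 with reductant, using 0.2–0.6 M NaCl. RAD52 can form open and closed rings, which gels cannot distinguish and gel filtration may not separate. Open rings elute first.

2. Identify the peaks by electron microscopy class averages, since tags and deletions shift elution. Labs differ in whether they obtain open rings at all, so check each batch.

3. If both forms appear, fit two Gaussians and record the open peak's share of the area. Closed rings can bind roughly tenfold more weakly, and deletions can enrich them, so unseparated stocks may rank by composition.

4. Separate the forms by holding the salt for five column volumes where the first peak elutes, then resuming. Gel-filter each pool, and rerun it on Resource S after storage to check stability.

5. Compare open with open at equal nominal ring concentrations, counting ten subunits per ring. This matters most, because the sensor responds to both forms.

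6. Attribute a defect that disappears to altered ring opening. One that persists suggests an additional role.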